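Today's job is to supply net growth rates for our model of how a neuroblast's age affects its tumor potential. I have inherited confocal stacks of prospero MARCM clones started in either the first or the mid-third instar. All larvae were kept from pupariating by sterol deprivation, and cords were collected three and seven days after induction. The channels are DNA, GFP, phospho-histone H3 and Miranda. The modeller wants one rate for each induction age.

A mutant cell keeps its genotype for life, but it stays green only while it expresses the reporter. By a week, many late-induced neuroblasts are nearly dormant and GFP-negative, though still Miranda-positive. Early clones usually contain Chinmo-positive cells and keep growing. GFP should therefore widen the gap between my two rates, and might turn the late one negative.

So my N will be the number of cells in a continuous 3D group of excess Miranda-positive neuroblasts, whatever their color. I will accept nuclear Miranda and discard the single, regularly placed neuroblasts seen in age- and diet-matched controls. For each induction age, the net rate per day is ln(mean N on day seven / mean N on day three) / 4. I will calculate it with and without doubtful cells.

Each of the four groups also gets its own GFP-positive fraction, as no universal correction exists. Grouping by contact has no independent lineage confirmation, so before sending rates I will verify that young groups are green throughout and that uninduced cords contain none.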